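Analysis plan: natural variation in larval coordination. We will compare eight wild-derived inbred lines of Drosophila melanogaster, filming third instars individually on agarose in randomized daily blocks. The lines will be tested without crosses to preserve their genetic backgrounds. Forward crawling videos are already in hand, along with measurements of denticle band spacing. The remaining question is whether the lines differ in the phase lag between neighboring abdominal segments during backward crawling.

These lines carry no transgene for driving reversal, yet phase estimation needs consecutive backward cycles. Unstimulated larvae spend less than a hundredth of their time backing up, usually for one or two waves, and touching the head supplies only a momentary stimulus. We will therefore tie a single dental floss filament around each thorax and leave it there throughout filming, which induces runs of 3–10 backward waves.

1. We will separate one filament from multistrand floss and form a loose overhand loop.
2. Under a dissecting microscope, we will pass it over the head of a rinsed, blotted larva, stopping ahead of the first abdominal denticle band.
3. We will tighten it to indent the body without cutting, then trim the ends. Slipping or ineffective loops will be tightened slightly. Larvae whose peristalsis stops will be replaced, using a looser tie.
4. Each larva will go into a dish thinly coated with 0.8% agarose, inverted to show the denticles. After 30 seconds, we will film for 1–2 minutes at 30 frames per second.
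5. A scorer blind to line will retain straight bouts of three or more waves, excluding those with left-right asymmetry.
6. We will measure A1–A7 lengths between adjacent bands, find the dominant frequency f in A7, and calculate each segment's multitaper coherence with A7 at f.
7. Where coherence is significant, delay will equal unwrapped phase in degrees divided by 360f. The absolute slope of delay against segment number, multiplied by f, gives the lag in cycles. Lines will be compared with larvae as replicates and day as a block.

Evidence for the tie is limited, so we will first check handling and yield in every line. Abdominal phases under constriction resemble those of isolated nervous systems, which supports this endpoint. Results will be labeled constriction-induced, with no claims about thoracic movement, spontaneous speed, or natural reversal frequency.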